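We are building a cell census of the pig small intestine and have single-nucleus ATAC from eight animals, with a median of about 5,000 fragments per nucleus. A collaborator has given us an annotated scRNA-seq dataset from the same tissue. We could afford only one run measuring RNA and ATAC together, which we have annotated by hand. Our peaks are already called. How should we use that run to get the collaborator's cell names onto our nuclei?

Use the joint run as a bridge, and represent its chromatin as gene activity scores. Your peak matrix is tempting because it keeps distal enhancers and the bridge can accept it. At your depth, however, it is nearly all zeros. Aggregating by gene can yield fewer mistakes, probably because the steadier counts more than repay the lost detail.

1. Total the fragments in each gene body plus 2 kb upstream, using one pig annotation and one normalization for all ATAC data.
2. Fit partial least squares (PLS) regression from the collaborator's normalized RNA to labels coded +1 or −1. Start with as many components as types, then cross-validate.
3. Apply it to the bridge RNA and rescale, keeping continuous scores.
4. Train a second PLS model to predict those scores from bridge gene activity.
5. Apply that to your eight animals, rescale, and take each nucleus's highest score.

The advantage is not established in pig gut. Harmonize the label names, withhold some bridge nuclei, and compare genes with peaks by average per-type error. With one run, that check will miss batch effects.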